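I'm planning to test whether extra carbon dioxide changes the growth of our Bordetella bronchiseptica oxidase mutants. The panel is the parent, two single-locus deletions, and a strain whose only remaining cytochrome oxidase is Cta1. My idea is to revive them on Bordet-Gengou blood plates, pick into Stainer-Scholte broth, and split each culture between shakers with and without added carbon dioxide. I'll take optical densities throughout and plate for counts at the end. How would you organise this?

The Cta1-only strain is going straight from blood agar into defined broth in your plan, and that transfer can give no growth at all. You could lose the culture before carbon dioxide ever came into it. The same strain does start after passage on Stainer-Scholte (SS) agar, and once established it grows at close to the parent's rate with shaking in ordinary air. Altered gene expression might make it sensitive to the medium it has just left. I would organise the work as follows.

1. Streak the four stocks on Bordet-Gengou agar containing 6% defibrinated sheep blood, and incubate at 37°C. The parent usually takes 48 hours, but allow at least 72 for the Cta1-only strain.

2. Restreak every strain on SS agar and keep the plates at 37°C until there are colonies to pick. This is the step that matters most. The parent and single deletions would start without it, but including them keeps culture history from differing along with genotype.

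3. Inoculate supplemented SS broth from the SS plates, and grow these starters for 18 hours at 37°C, shaking in air.

4. Dilute each starter to an OD600 of 0.1 and divide it among replicate flasks for the two atmospheres. Both conditions then begin with cells that are already established in the broth.

5. Shake at 37°C, keeping the flask size, volume and speed the same, and take your readings. Compare each strain with itself across the two atmospheres, and then compare that response with the parent's.

6. If your final counts go on Bordet-Gengou agar, leave those plates for at least 72 hours too. The Cta1-only strain can stay slow there even after growing well in liquid, and an early reading could undercount it.

Pour the SS plates before you open the stocks, and book the shakers for after the second round of colonies is due.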